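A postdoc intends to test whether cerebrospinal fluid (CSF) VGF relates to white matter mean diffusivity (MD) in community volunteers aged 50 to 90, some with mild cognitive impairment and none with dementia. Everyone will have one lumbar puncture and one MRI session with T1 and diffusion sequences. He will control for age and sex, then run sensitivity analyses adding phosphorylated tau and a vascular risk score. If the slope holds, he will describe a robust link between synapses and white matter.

Ventricular size appears nowhere in these sensitivity analyses. VGF–MD associations in such volunteers change little with Alzheimer's biomarkers or vascular risk, yet weaken and mostly lose significance when ventricular volume is added. His checks could all pass and miss this.

He should derive ventricular and intracranial volumes from the T1, regress the former on the latter, and add the standardized residual to a second model in the same people. Both VGF coefficients belong in the paper with confidence intervals, along with 1 − (second/first) wherever the first is clear.

Why does the slope fall? Roomier ventricles may dilute VGF while CSF contaminates voxels and inflates MD. Or degeneration may drive all three measurements, in which case adjustment discards real signal. Neither explanation has been demonstrated, and comparing the models cannot choose between them.

That uncertainty leaves the analysis the same but limits the wording. If the coefficient shrinks and its interval includes zero, he should write that the association cannot be separated from ventricular enlargement, avoid the word "artifact," and show both estimates.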